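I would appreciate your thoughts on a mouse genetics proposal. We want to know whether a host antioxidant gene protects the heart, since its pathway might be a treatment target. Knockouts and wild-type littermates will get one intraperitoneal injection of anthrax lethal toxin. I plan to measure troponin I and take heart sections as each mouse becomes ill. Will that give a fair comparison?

Compare the genotypes at the same hours after dosing. Wild-type mice of some backgrounds have high troponin from about 6–10 h to 36 h, but can read normal when they sicken at 55–60 h, despite heart damage. In one very susceptible knockout line, markers remain high until the mice are moribund, within about 36 h. If yours also sicken early, you could mistake a difference in sampling time for protection by the gene.

Pilot both genotypes first, noting when signs begin, because the late drop is not seen in every lab. Bleed at about 24 and 48 h, and at 6–8 h if you can, moving earlier if the knockouts decline quickly. Include identically bled vehicle controls, avoid cardiac puncture, and allot separate groups for terminal bleeds. Normal sections will not establish that the wild types escaped injury.

Keep 48 h if troponin is raised then, extending to 72 h if it is rising and welfare permits. Build your main comparison around 24 h, or the earlier time that both genotypes can reach.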